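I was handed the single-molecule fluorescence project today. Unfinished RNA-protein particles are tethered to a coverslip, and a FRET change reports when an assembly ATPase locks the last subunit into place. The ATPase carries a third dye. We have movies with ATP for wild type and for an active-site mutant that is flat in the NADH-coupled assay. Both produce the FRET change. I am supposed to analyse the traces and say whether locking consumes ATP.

My first impulse is to say no, but what does the coupled assay see? Pyruvate kinase can use only ADP that has left the enzyme. My traces, meanwhile, each record one event. A mutant that cuts its first ATP and sits on the products could give me both observations.

So I need to count the ADP that never comes off. I will mix mutant and particles with limiting alpha-labelled ATP, denature aliquots across the time that locking takes, and run them on thin-layer plates beside wild-type and particle-only controls. Switching to a free-phosphate sensor would leave me with the same blind spot.

On the microscope, I will start from unlocked particles and compare buffer, 1 mM ATP and 1 mM AMP-PNP for each protein, scoring locked/(locked + unlocked). Locking with the analogue would point to binding as sufficient. No locking might just mean a poor mimic.

The third dye lets me measure departure separately. If the mutant lingers after locking, I will suspect a release defect. Today I can report only that repeated turnover seems unnecessary.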